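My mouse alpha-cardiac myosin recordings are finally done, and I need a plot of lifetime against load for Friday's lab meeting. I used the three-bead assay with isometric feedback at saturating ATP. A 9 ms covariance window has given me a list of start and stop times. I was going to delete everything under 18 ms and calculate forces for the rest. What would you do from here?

Hold off on deleting anything. During feedback, covariance can flick up to the detached level with the head still attached, so several of your rows may be one attachment. Removing short rows leaves the survivors truncated.

First check each pause between rows. If it lasts under 18 ms, or double your window, and the motor bead stays loaded instead of returning to baseline, stitch those rows together. A quick pause with force back at baseline is a real release, so keep it. Then apply your cutoff and measure lifetimes and forces from the stitched events.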